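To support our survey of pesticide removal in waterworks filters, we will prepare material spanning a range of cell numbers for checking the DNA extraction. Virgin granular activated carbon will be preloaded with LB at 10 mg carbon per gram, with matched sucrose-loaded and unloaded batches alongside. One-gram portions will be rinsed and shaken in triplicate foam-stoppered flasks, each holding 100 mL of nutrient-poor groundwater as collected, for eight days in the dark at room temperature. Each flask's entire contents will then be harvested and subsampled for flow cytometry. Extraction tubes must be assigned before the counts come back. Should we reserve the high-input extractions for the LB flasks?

Your assignment depends on which flasks will contain the most cells, so start with what limits growth. Each loaded portion carries up to 10 mg of substrate carbon, far more than 100 mL of nutrient-poor groundwater supplies. Sucrose brings no nitrogen or phosphorus, however, and you are adding none. If your water held, say, 10 micrograms of phosphorus per litre, each flask would have one microgram, enough for roughly 50 micrograms of biomass carbon. LB brings its own nitrogen and phosphorus.

Could adsorption put the LB out of reach? Some will stay in pores too small for bacteria, and rinsing will remove some free phosphate. But LB contains weakly held amino acids as well as peptides and phosphorus-bearing organics, and eight days allows considerable release. Using just a tenth of the load could yield several hundred micrograms of biomass carbon. That fraction is a guess, as is your water's phosphorus content, so the size of the lead is less certain than its direction. Shaking and foam stoppers should supply enough oxygen, and untreated groundwater supplies the inoculum.

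Next, your cytometer counts suspended particles that scatter light and fluoresce. Cells left on granules would look like no growth, and a clump would count as one cell. Harvesting the entire flask keeps the attached cells in your material, but they must still be released to be counted. Carbon fines could add false events, although DNA staining and the matched unloaded batch should expose a large background. Neither effect changes how many cells actually enter an extraction tube, but undercounting could make a correct assignment look wrong and inflate your apparent DNA recovery.

So yes, reserve the high-input extractions for the LB flasks, as the risk of another batch overtaking them is modest. If your harvest does not already do so, detach and disperse the cells before splitting the same suspension between counting and extraction.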